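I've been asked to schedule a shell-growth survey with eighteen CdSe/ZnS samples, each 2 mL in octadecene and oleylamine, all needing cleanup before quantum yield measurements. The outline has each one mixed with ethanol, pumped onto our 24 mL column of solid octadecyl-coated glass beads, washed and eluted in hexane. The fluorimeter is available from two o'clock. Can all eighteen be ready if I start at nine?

Any timetable assumes that one pass gives a usable sample, so I need to know why the dots would stop in the column. The outline only makes them insoluble. That suffices when a centrifugal field does the gathering, but in a flowing stream an unattached solid is simply more cargo.

What retains dots on these beads is a layer of their own oil. Ethanol takes away part of that layer, and the flocs it creates have no grip of their own. I would be sending an unknown share of each sample to waste, and could spend the afternoon reworking waste fractions. I might even read a weak eluate as a bad growth condition.

So the schedule has to be built on loading with methanol, which leaves the oil as a separate phase that wets the beads. The day before, I'll check for bead coating in a vial under UV, and measure VE, the volume that flushes out 99.5% of a dye pulse.

At about ten minutes a cycle, eighteen samples take three hours, which leaves two for changeovers and dilutions. Recovery near 80% is a provisional guide, since it rests on one formulation. I'll book two o'clock, and write each slot as methanol conditioning, loading with methanol, 2 VE of methanol wash, just 0.5 VE of ethanol for stronger extraction, and hexane elution.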